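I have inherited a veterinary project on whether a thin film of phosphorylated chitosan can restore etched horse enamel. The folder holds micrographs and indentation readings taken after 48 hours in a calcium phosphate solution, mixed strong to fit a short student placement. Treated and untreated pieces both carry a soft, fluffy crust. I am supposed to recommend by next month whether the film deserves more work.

The crust on the untreated pieces bothers me. That solution probably precipitated spontaneously, overwhelming any guidance from the film, so a rejection would be premature. I need slower deposition and more time. I will use artificial saliva, refreshed daily for about six days, with bare enamel and plain chitosan as controls. If those stay nearly free of deposits, I can judge the film by hardness and by aligned crystals continuous with the tooth. Support for this comes from one peptide family, so I will keep a strong-solution group to check that it carries over.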